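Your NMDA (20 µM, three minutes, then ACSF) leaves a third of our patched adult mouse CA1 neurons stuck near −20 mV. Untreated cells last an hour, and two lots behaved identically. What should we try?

Try ending the NMDA with an antagonist first. Even this dose can irreversibly depolarise adult CA1 neurons after plain washout, probably because lingering NMDA and relief of magnesium block sustain the current, causing calcium and sodium overload. Two matching lots and stable controls make a product fault or general recording problem unlikely.

I would work in this order:

1. Switch straight from NMDA to 100 µM APV (AP5) for five minutes, then ACSF. Use a third, primed line with a matched delay, since APV arriving early can block LTD. Give controls APV alone. Cells should depolarise strongly, then return near baseline. The benefit is not well quantified, so count failures with and without it.
2. Reduce the effective dose. Time a dye through the chamber, since three minutes at the valve can mean much longer at the slice. Use 3 mL/min and a small bath volume at 30 to 32 °C. If cells still stick, compare two minutes at 20 µM with three minutes at 10 to 15 µM.
3. Limit the excitation. Check that the ACSF contains 1.3 to 2 mM magnesium, pause stimulation during treatment, and cut away CA3, especially if inhibition is blocked.
4. Help the cell repolarise. Use potassium gluconate internal with fresh 4 mM MgATP and 10 mM phosphocreatine, as caesium blocks the potassium channels needed for recovery. Avoid adding strong calcium buffering, which can block LTD.
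5. Improve the slices' reserves. Use NMDG protective recovery, pick cells at least 50 µm deep and treat each slice only once. Adding 1 mM sodium ascorbate to the ACSF may help.

For a quick diagnosis, hyperpolarise a stuck cell to −70 mV for 30 seconds and release it. If it stays repolarised with near-normal input resistance, it was in a reversible plateau. If not, add APV, as recovery then suggests lingering receptor activation. Persistently low resistance with a swollen soma means injury, whereas a normal-looking cell suggests a lost seal.

If losses continue, voltage clamp at −70 mV during application, although this can weaken induction. You could also treat slices before patching, or induce LTD by pairing 1 Hz stimulation with holding at −40 mV for five minutes. If LTD is your goal, confirm with field recordings that the revised treatment still produces it. Exclude but count the stuck cells, since the survivors may be a biased sample.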